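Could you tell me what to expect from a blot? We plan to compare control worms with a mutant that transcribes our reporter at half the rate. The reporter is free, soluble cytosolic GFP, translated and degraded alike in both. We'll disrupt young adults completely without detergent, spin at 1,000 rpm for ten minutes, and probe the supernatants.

You'll be judging whole animals from one fraction, which misleads if a separation carries off a particular part of the target. Marine filters do this, letting the tiniest microbes escape collection.

In detergent-free worm homogenates, even your gentle spin can pellet a large, genotype-dependent share of a membrane-associated protein, mimicking a twofold loss. But that requires the protein to be held in something that sinks. Free GFP from fully broken animals stays dissolved, so the supernatant represents both strains fairly.

Expect a mutant band about half as strong as the control. Clear as planned, load equal protein, normalize as usual, and read the difference as reporter abundance.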